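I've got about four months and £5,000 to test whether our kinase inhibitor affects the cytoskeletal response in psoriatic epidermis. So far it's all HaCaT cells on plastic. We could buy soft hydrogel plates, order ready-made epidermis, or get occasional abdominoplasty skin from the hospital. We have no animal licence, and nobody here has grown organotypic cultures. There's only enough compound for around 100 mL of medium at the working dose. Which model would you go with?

I'd buy ready-made epidermis and induce a psoriasis-like state with cytokines. It gives you stratified tissue in small volumes, whereas learning organotypic culture could consume your four months.

Get quotes now and reserve about £3,500 for a pilot and two further batches. Start with IL-17A, IL-22 and TNF at 10 to 20 ng/mL each, sampling at 2, 24 and 48 hours, and confirm induction with S100A7 or CCL20. Ask for hydrocortisone-free medium, since steroid can blunt the response.

Then compare vehicle, inhibitor, cytokines and cytokines plus inhibitor in triplicate, adding compound an hour before stimulation. If the supplier's format allows 1 mL per insert with daily changes, two 48-hour experiments use about 24 mL, leaving enough for dose finding. Halve each tissue, freezing one piece for F-actin and fixing the other for phospho-myosin, E-cadherin and histology.

Use abdominoplasty skin to confirm the main result in 4 mm punches, provided consent and ethics approval are in place. Its supply and variability make it a risky main model, but it is the best fallback if the quotes are too high.

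Hydrogels are the better buy only if your question is specifically about substrate stiffness. Psoriasis-like cytokines can raise phospho-myosin in monolayers, even on soft gels, yet lower it in stratified epidermis, possibly because the upper layers rely on junctions that inflammation weakens. That may vary with the cells and cytokine mix, so check the direction in your pilot before defining rescue.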